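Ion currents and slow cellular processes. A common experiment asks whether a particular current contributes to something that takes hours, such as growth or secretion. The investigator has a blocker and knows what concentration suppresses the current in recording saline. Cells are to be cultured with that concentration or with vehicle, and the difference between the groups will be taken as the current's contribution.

This design assumes that the drug blocks equally well in culture, which has to be measured. WAY 123,398, at a dose that removes about nine tenths of hERG1 current in saline, removes far less after 15 minutes in warm, serum-free Opti-MEM. The loss is unexplained, and its reach beyond this drug and medium, tested in HEK cells, is not established. Where it occurs, an important current can appear dispensable.

Prepare the customary concentration and a higher one fresh in saline, in assay medium for 15 minutes at 37°C, and in medium with cells for the length of the experiment. Compare their block under voltage clamp, with drug-free medium as a baseline.

A customary concentration that retains its block should be kept. If it weakens, test a series extending to one that remains effective, and see whether the response follows block. Higher doses can sacrifice selectivity, so add a target-negative line expressing related channels, a second blocker, cell counts and an unrelated secreted product. Accept a negative result only when strong block has been shown under assay conditions.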